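It is easy to conclude that the Rpt2 tail does nothing to hold yeast's protein-shredding proteasome together, since clipping its last residue leaves the complex apparently stable under challenge. Removing all three docking residues exposes its contribution. Possibly the clipped tail still grips.

Similarly, bacterial gene regulators carrying a "blind" light sensor, AsLOV2 C450A, switch off after hours of blue light, probably through a second reaction of its pigment. In each case, a disabling step leaves function behind.

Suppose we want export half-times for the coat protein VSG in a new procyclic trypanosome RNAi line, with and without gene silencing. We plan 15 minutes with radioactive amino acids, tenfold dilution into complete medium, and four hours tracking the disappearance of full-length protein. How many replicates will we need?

That calculation presumes a complete shutoff, and leftover activity biases every replicate alike. Dilution, like the clipped tail, may only do part of its job. Some such lines keep incorporating label for up to 30 minutes, perhaps from internal stores, so repetition would yield a precise but overlong half-time.

Three biological replicates are reasonable once labeling stops on time. Put the translation blocker cycloheximide in the warm chase medium, testing 10–100 µg/mL final for the lowest effective dose. Pilot silenced and control cultures with and without it, summing cellular and released VSG over the first 30 minutes. Leave it out only if the drug-free totals stay level.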